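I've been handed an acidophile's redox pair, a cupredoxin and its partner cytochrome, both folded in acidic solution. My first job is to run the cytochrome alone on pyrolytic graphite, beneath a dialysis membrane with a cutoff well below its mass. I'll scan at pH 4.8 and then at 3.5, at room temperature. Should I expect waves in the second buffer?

Washing the protein away during the exchange isn't a concern, since it can't cross that membrane.

I pause instead at lowering the pH around a protein that touches an electrode. Being folded in solution doesn't establish that it will work there. Its partner shows the danger: the cupredoxin survives pH 2.8 when dissolved, yet on graphite loses nearly all its wave at 3.5 and doesn't regain it, probably through distortion on the surface.

Such a loss requires a susceptible pairing of protein and surface, however, and my cell will contain only the cytochrome. That protein is known to keep its waves on graphite at pH 3.5, and works on both charged and hydrophobic surfaces. I'm staying within its established range.

I therefore expect waves in both buffers. I'll record at 4.8, exchange to 3.5, let the same film equilibrate, and take each midpoint from the average of the anodic and cathodic peak potentials.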